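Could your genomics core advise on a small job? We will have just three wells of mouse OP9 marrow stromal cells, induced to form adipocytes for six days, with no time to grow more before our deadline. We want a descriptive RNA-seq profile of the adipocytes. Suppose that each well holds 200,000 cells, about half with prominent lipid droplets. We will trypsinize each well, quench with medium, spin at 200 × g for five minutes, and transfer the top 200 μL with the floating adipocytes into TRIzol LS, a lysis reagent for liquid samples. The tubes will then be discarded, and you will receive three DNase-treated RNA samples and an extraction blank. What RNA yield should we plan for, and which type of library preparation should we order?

Half of 200,000 cells is 100,000 adipocytes, and at 10 to 20 pg each I get 1 to 2 μg of RNA per well. That would be ample even after extraction losses. Lipid carryover seems manageable at this scale, and 200 μL is fine with three volumes of TRIzol LS. But my estimate assumes that the adipocytes actually reach the top.

Will they float? Fat has a density near 0.91 g/mL, the rest of a cell about 1.06, and medium about 1.005. A cell therefore needs a little over a third of its volume as lipid to rise. Mature adipocytes from tissue easily qualify. From what I know of OP9 cultures, though, day-six cells usually hold multiple small droplets in plenty of cytoplasm. A cell 20 μm across has a volume of about 4 pL, and twenty conspicuous 4 μm droplets total only 0.7 pL. That is about a sixth, giving a density near 1.035, so the cell sinks.

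Perhaps the spin is too gentle to clear such cells from the top? Stokes' law gives about 7 μm per second under gravity, or over a millimetre per second at 200 × g. Five minutes will pellet them. Most of the adipocytes would then probably be thrown away with the tubes, with no replacements available.

A low-input kit might make a library from what remains, but it would describe a few unusually fatty cells plus debris, and the blank would not reveal that. A denser medium could float more cells, but I would be tuning an untested separation on the only three samples. Lysing everything sacrifices purity, yet reliably captures the adipocytes, which make up half the cells.

I cannot know their lipid fraction, but I think failed flotation is likely enough to drop that step. I would advise lysing each whole well directly, keeping the reagent's specified dilution, and describing the result as a day-six differentiating culture containing about 50% adipocytes. They should plan for roughly 1 to 3 μg per well and order standard stranded poly(A) libraries.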